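Anyone studying yeast division would expect a result in strain W303 to survive the repair of its truncated BUD4 gene. Yet a mutation that fully overcomes a division defect in the original strain can leave repaired cells unable to finish dividing on time. Nobody knows the mechanism.

Fly researchers likewise expect backcrossed stocks to be comparable. But an infection confined to the controls, probably Nora virus, can kill them early and make the mutant appear to age slowly. In both cases, an incidental property of the stock helps decide the outcome.

**Exercise**

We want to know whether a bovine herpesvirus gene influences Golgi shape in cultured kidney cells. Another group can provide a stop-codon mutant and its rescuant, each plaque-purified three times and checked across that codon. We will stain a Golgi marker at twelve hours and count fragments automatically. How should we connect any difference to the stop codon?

**Solution**

Each stock has passed through its own bottlenecks, where chance passengers can become permanent and later be mistaken for the chosen variable. A passenger in the mutant could modify the phenotype, as BUD4 does. One in the rescuant could distort the reference, as the fly infection does. The gene's role could thus be overstated or missed, and the analogies cannot say which.

Test the pedigree, because correct codons are compatible with a dozen or more protein-altering differences elsewhere. Obtain whole-genome reads from the preparations destined for the cells, and compare variants and their frequencies against a common reference. Shared variants cannot alone explain a Golgi difference, but unshared ones might. If only the stop codon is unshared, attribute the effect to it. Otherwise, have the pair rebuilt from one clone and resequence it, since even fresh pairs can carry unintended changes.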